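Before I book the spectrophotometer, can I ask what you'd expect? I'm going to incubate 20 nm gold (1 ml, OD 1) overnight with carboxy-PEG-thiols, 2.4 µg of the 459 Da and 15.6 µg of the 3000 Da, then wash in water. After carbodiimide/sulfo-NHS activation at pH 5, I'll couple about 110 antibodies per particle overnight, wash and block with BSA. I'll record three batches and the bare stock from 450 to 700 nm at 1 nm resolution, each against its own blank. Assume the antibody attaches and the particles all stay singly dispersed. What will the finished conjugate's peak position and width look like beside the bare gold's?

Let's draw the bare particle first. A 20 nm gold sphere in water peaks near 520 nm, and that position responds to the refractive index within roughly ten nanometres of its surface. We then replace some nearby water with PEG, antibody and BSA. All have higher indices, so the resonance moves to the red. The width is set mostly by damping in the gold and by the size distribution, and we have changed neither much.

Could swelling of the PEG produce a large shift or broadening of its own? Swelling adds water, bringing the layer's index closer to that of the solvent and moving polymer away from the strongest field. To mimic aggregation, we would need something comparable to plasmon coupling between neighbouring gold cores, and a transparent, hydrated layer cannot supply that. The thiol bonds and PEG together should give roughly 1 to 3 nm of red shift and only slight extra damping.

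Now, what else differs from the bare stock, and do our blanks cancel it? Each blank removes absorption by the liquid, but it doesn't remove that liquid's effect on the resonance. Fortunately, dilute buffer and citrate solution differ in index by only a few thousandths, worth well under a nanometre here. Washing losses lower the peak height without moving it, so we normalize before comparing widths. The coating contributions don't cancel, which means the shift reflects the whole shell. We would need a PEG-only and a BSA-blocked, antibody-free sample to apportion it.

We therefore expect a single peak shifted to the red by roughly 3 to 7 nm, to around 523 to 527 nm if the stock is at 520 nm. Its width should be essentially unchanged or very slightly greater, with no new shoulder or substantial rise at 600 to 700 nm. Fitting the top of the band should resolve that shift with your 1 nm sampling.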